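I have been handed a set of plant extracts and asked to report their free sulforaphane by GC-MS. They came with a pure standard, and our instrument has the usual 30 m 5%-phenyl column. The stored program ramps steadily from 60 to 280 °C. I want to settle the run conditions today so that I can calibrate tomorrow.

My instinct is to cool the inlet, but sulforaphane spends minutes in the column and can decompose there. I'll hold the oven at 150 °C until it has completely eluted, and only then go to 280 °C. A 225 °C inlet at 20:1 split should cost under 1%, and the transfer line can stay at 290 °C. With the standard, I'll trace the breakdown product, 3-butenyl isothiocyanate (m/z 113), across the entire run. Column loss makes a broad hump just before sulforaphane, which I'd miss by checking only the product's early peak.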